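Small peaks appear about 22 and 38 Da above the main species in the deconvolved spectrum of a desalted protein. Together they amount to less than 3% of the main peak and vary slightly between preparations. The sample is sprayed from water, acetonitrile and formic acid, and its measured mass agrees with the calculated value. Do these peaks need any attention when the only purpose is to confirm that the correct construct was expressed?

No, they need no attention. They are almost certainly sodium and potassium adducts, which add about 22 and 38 Da when the metal ion replaces a proton. Traces from glassware, solvents and residual buffer routinely survive desalting, and a total below 3% that varies a little between preparations is typical of a clean sample.

The main species matches the calculated mass, which is what you need for this check. Record the observed and calculated masses, label the small peaks as Na and K adducts, and carry on. Intact mass cannot distinguish sequences of equal or nearly equal mass, but together with a sequenced plasmid it is normally ample confirmation of the construct.

If you ever want a tidier spectrum for a figure, use fresh LC-MS grade solvents and polypropylene tubes, and add an extra aqueous wash during desalting.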